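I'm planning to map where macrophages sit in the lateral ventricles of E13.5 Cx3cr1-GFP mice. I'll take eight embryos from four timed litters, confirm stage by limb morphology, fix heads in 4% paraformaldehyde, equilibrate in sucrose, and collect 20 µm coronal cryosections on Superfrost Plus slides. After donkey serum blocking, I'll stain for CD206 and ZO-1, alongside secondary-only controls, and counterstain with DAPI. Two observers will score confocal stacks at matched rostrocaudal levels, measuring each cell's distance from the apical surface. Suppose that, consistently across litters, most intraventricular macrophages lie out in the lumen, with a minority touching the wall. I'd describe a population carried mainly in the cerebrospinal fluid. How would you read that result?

What the microscope records here is where a cell ended up after fixation, sucrose, freezing, cutting and washing, so I first need to ask how closely that matches its position in life. Identity worries me less. GFP together with CD206 and a nucleus is good evidence of a macrophage, and the secondary-only controls address nonspecific antibody signal. Staging and matched levels should handle most anatomical variation.

The lumen is harder to interpret. Cerebrospinal fluid offers little to hold a cell on a slide, so truly floating cells could be lost during washing unless trapped in fixed protein. That would undercount them, which doesn't explain a luminal majority, but it makes me wonder what retained the cells you see. Some could be sitting on choroid plexus, or on a curved wall just outside the 20 µm section. Others could have been pulled off the wall as the soft embryonic tissue shrank, froze or was cut.

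If every macrophage were attached in life, could I still get your result? I think so. Loosely adherent cells could lift away while the ZO-1 border remained intact, and identical processing would reproduce that displacement in every litter. Both observers would then agree on accurately measured but misleading distances. Serial sections could reveal hidden attachments, but could not restore broken ones. Even a cell that really was unattached would not show, in a still image, that fluid was carrying it.

I would read this as macrophages lying away from the wall in processed sections, and I am fairly confident that claiming fluid carriage risks mistaking preparation for biology. Before making that claim, I would add one check: two-photon time-lapse imaging of GFP in live E13.5 embryos with unopened ventricles, scoring contact with both wall and choroid plexus. Mostly drifting cells would support your description, whereas mostly anchored or crawling cells would point to displacement or missed attachments.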